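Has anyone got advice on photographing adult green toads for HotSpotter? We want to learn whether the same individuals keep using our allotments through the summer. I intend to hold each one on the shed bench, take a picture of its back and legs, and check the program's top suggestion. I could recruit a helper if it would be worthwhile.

Use a plain background and one pose, which keeps leg markings comparable. Water is also worth trying. In indoor, same-season pictures of adult agile frogs, underwater holding ranks the right animal first more often than dry holding, in all likelihood by removing distracting skin shadows. Expect a gain in toads, but check it.

Borrow a helper to hold the same toads by the ankles, legs gently extended, both dry and briefly in clean, shallow water. Repeat at recapture with identical shade, background and pose. Keep the helper if submerged pictures rank clearly better.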